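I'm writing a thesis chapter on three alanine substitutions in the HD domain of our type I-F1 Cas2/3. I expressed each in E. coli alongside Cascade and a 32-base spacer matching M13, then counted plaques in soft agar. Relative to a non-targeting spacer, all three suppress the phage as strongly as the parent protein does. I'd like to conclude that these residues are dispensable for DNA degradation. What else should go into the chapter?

A plaque forms when M13 multiplies and spreads through the lawn, so anything that interrupts its cycle lowers your count. Type I-F1 Cascade can do so by binding, with no nuclease present. Your non-targeting spacer removes binding and cutting at once, which means three dead enzymes could have produced exactly your plates.

First, repeat the infection with the targeting crRNA alone, plus Cas2/3, plus Cascade, and plus both. If Cascade is sufficient for full protection, drop any inference from plaques about these residues. If protection requires Cas2/3, plaques are informative. You need your own check because the effect is documented for just one system, and its mechanism is unsettled.

Second, clone the complete, perfectly matched protospacer and its PAM into a multicopy plasmid. Transform this and a non-target plasmid separately into the mutant, wild-type and Cascade-only strains, ideally adding a known nuclease-dead variant. Plate a dilution series with inducer, maintaining selection for all plasmids. Perform at least three independent experiments.

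Third, express interference as non-target colonies per microgram over target colonies per microgram. Draw the Cascade-only value across your graph as the baseline, because binding gives substantial partial interference even here. Make sure wild type stands above it by well over the scatter. A mutant sitting on that line has shown no Cas2/3 activity, however far its ratio is above one.

Fourth, purify the proteins and look at the DNA directly. Combine 30 nM Cascade, 5 nM target plasmid and up to 1 µM Cas2/3 for one hour at 37 °C. Screen manganese, cobalt and nickel, since magnesium may leave the nuclease inactive. Wild type should nick the target when ATP is absent and degrade it given 2 mM ATP and a regenerating system, while non-target DNA stays whole.

Call a residue dispensable only if its mutant holds up in both the transformation and the cleavage reaction.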